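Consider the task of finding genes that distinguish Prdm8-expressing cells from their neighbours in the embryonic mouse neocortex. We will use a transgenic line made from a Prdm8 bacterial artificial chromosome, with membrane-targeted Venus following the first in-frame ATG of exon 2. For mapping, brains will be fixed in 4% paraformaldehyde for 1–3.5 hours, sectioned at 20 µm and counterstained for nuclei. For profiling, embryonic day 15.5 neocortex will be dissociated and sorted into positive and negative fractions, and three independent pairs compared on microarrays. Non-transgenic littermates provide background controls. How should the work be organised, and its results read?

We first need to ask whether green means Prdm8. An insertion effect or missing enhancer could mislabel cells, but a bacterial artificial chromosome carries extensive flanking sequence and usually buffers those problems. It would take widespread mislabelling to overturn a bulk comparison, which is unlikely. Venus can also outlast the native protein, so our positive fraction may include slightly older neurons. That blurs the timing but should preserve strong enrichment.

Membrane Venus also lights up processes, so a green band needn't consist of positive cell bodies. We can handle that by scoring outlines around counterstained nuclei with confocal imaging, and by excluding debris and doublets during sorting.

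So we proceed as planned, mapping first, with fixation matched between comparable specimens and Venus checked against Prdm8 staining or in situ hybridisation at E15.5. We then dissociate promptly, set gates using non-transgenic littermates, and collect live positive and negative cells from each of three independent preparations. After confirming enrichment of endogenous Prdm8 with an assay that doesn't detect the transgene, we analyse the arrays as pairs and validate leading genes in sections.

We read the resulting list as genes enriched or depleted in Prdm8-expressing and recently expressing cells relative to their neighbours. We expect young postmitotic neuron genes in the positive fraction and progenitor genes in the mixed negative fraction. Those differences answer our question, while showing that Prdm8 regulates any of them would need a perturbation experiment.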